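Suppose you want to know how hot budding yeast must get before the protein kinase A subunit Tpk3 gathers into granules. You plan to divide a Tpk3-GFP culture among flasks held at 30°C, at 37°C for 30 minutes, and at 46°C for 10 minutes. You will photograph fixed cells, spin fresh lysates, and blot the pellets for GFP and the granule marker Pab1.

A hasty reading would conclude that only severe heat recruits Tpk3. At 37°C, Tpk3 shows foci in fixed cells but no enrichment in unfixed pellets, although Pab1 is enriched. Crosslinking before lysis reveals enrichment. After stress, hold half of each culture, including the control, in 1% formaldehyde in ice water for 1 hour. Quench with 0.1 M glycine, fractionate both halves, and compare pellet-to-supernatant ratios. The association may be fragile, or fixation may create clusters, so image live cells at their treatment temperatures. Claim recruitment only if heat induces foci there.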